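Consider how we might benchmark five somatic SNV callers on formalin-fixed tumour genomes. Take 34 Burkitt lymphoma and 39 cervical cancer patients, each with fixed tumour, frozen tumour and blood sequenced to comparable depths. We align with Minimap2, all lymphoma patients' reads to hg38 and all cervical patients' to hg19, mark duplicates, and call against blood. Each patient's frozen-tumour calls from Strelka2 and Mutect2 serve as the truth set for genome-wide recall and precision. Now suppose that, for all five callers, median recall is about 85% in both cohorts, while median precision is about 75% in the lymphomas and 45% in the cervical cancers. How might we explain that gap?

Let's turn the percentages into counts. Per 100 truth-set mutations, we recover 85 in both cohorts, but make roughly 28 extra calls in lymphomas and 104 in cervical cancers. We need to explain a nearly fourfold excess across all five callers.

Could the builds do it? Each patient's three samples share a reference, so mapping errors largely get filtered against blood or appear in both tumour samples. Build differences also concentrate in difficult regions. We might lose a few points, but hardly thirty.

Frozen truth assumes that both pieces contain the same detectable mutations. That suits pure, clonal Burkitt lymphoma better than stromal, heterogeneous cervical tumours. However, regional differences should also produce frozen-only mutations and lower recall, which we don't see. We would need systematically less pure frozen cervical samples, which is possible but not indicated.

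These callers were built mainly for undamaged DNA, and fixation adds false calls without necessarily hiding true ones. Fewer true mutations would magnify that effect, but cervical cancers are unlikely to have a quarter of Burkitt's burden.

So our likeliest explanation is heavier artefact load in the cervical blocks, from fixation, storage or library preparation. We would confirm it by checking that fixed-only calls are more numerous per genome, have low allele fractions, show damage patterns such as C>T, and lack support in frozen reads.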